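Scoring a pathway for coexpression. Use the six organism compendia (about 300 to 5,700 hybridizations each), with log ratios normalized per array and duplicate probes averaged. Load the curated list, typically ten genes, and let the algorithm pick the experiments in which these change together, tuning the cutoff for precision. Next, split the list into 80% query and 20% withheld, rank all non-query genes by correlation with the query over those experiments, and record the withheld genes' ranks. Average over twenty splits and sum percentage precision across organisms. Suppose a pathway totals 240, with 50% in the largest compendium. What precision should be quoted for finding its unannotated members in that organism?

Let's follow one withheld gene through the procedure. We load all ten genes, choose the experiments in which they change together, and tune the cutoff. Only then do we withhold two. Our test gene has therefore already helped to choose the data on which it is tested, an advantage that no unannotated member will have. Twenty splits simply repeat that advantage.

Could this be too small to matter? Each gene is only a tenth of the list, but we have 5,700 hybridizations to choose from. As a rough illustration, take ten unrelated genes and keep the 1% of arrays in which their mean moves furthest. That mean lies about 0.9 single-gene standard deviations from zero, so every gene appears to rise and fall with the others. Across those 57 arrays, a withheld gene could correlate with the query average at around 0.6, while unrelated genes scatter about zero by roughly 0.13. Selection alone can thus put it near the top. Real coexpression may contribute too, but this score cannot separate the two, and the total of 240 carries the same bias from every organism.

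We should not quote 50%, or any precision yet. The true figure is probably lower, possibly far lower. We need to split first, select experiments and tune the cutoff using only the eight query genes, and then rank the untouched pair. We can quote that organism's resulting precision at a stated recall, beside random ten-gene lists run identically, remembering that curated members may be easier to recover than undiscovered ones.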